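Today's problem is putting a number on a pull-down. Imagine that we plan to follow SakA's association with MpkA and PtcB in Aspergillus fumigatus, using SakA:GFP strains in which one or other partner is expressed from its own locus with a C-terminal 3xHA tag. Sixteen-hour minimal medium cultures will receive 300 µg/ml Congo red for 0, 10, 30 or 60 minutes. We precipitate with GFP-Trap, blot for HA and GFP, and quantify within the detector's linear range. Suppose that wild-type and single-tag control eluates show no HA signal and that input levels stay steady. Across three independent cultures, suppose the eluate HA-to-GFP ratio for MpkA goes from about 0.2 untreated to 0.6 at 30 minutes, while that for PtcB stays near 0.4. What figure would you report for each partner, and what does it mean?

We report a roughly threefold increase for MpkA at 30 minutes (0.6/0.2) and no change for PtcB (about onefold), each with its spread across cultures. Congo red thus increases the MpkA recovered per unit of SakA, while PtcB associates constitutively. Steady inputs exclude changing abundance, and clean controls exclude background binding. Because the two antibodies respond differently, these ratios are relative measures and do not give stoichiometry.

Might the HA tag impair either partner? We compare each strain with itself, carrying the same tag throughout, and both tagged proteins still associate with SakA. A partial defect could alter overall recovery, but is unlikely to create a treatment-dependent tripling, so we keep both figures.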